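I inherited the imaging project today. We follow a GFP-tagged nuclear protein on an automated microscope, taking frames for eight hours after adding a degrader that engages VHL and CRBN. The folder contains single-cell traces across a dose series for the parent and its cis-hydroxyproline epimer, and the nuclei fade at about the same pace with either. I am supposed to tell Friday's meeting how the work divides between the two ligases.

First I need movies of the parent in VHL-knockout reporter cells beside matched wild-type and CRBN-knockout cells. My microscope sees the protein, but it tells me nothing about how much drug got in. If the epimer accumulates better, CRBN alone could keep pace even though VHL does much of the parent's work. Tracking more nuclei won't fix that.

I'll normalize to vehicle, fit each dose to F(t) = 1 − Dmax × (1 − exp(−λt)), and find where the rate λ levels off with concentration, leaving out hook-effect doses. If the knockout plateaus add up to the wild-type plateau, each approximates the remaining ligase's share. I should use a second clone, since clones can differ anyway.

I also want CRBN NanoBRET on both compounds, live and lysed, spanning the imaging window. Matching lysed IC50s and a smaller live-to-lysed ratio would suggest that more epimer is available inside. There is too little evidence to assume that for our pair.

On Friday I'll say that these traces cannot determine the split.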